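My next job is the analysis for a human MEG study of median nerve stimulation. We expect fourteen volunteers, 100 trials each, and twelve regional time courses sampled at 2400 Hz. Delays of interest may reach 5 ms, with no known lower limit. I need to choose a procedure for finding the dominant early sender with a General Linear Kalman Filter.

Counting unknowns, I get twelve lags for each of 144 pairings, all changing over time. That is a lot of freedom. The more responsive I make a model this large, the more of its apparent structure will be passing noise.

Putting every trial into one fit would make it very responsive. In rat EEG at similar rates, with constants around 0.02, doing so buries the driver under false connections. I can't assume the same limits for MEG, but I suspect I would get a diffuse network and overlook a real sender, with nothing amiss in the goodness of fit.

I'll therefore estimate connectivity trial by trial and average it, accepting some lag in exchange for protection against joint overfitting. My starting settings will be the full rate, order twelve, and both constants at 0.02, with squared partial directed coherence as the measure. I won't downsample to accommodate a joint fit, since the briefest interactions are unknown.

Contralateral primary somatosensory cortex gives me a benchmark, as it ought to lead early on. I'll bootstrap its outflow advantage over the next region across volunteers, look for a 95% interval above zero, and repeat with adjacent settings.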